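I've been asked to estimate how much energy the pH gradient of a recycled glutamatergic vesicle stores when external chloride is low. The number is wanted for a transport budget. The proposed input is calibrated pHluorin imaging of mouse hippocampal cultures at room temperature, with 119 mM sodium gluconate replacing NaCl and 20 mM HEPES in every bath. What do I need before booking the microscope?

The arithmetic is easy: the chemical term is 2.303RT times the pH difference, or about 5.7 kJ/mol per unit. Everything therefore rests on the endpoint I feed it.

That makes the proposed bath a problem. In gluconate with 20 mM HEPES, these vesicles stop near pH 6.3 instead of 5.6. I would deduct about 4 kJ/mol and wrongly charge it to chloride. Having the same HEPES in the control doesn't rescue me, because normal chloride allows complete recovery at that concentration.

I need gluconate in 5 mM HEPES and methanesulfonate in 25 mM, with a buffer-matched chloride bath for each. Both let vesicles reach their usual pH. Both also slow acidification, probably because chloride efflux supports the glutamate loading that sustains proton pumping. I must record long enough to avoid mistaking a slow tail for an endpoint.

I'll book time for those four conditions and calculate the energy from their fitted final levels. Low chloride will enter the budget as a delay in building the gradient.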